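Can normalising repair a selective loss? Bacteria on seedling roots are counted per millimetre of root, after a rinse. Clumping strains shed much of their thick growth in that rinse, and dividing by length restores none of it. A reference that stays behind cannot report what has left.

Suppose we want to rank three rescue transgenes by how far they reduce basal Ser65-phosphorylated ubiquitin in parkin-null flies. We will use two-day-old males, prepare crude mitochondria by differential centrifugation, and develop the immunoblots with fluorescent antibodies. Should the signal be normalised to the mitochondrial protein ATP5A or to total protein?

Again, material is discarded before the ratio is taken, so unusually fragile or bulky targets can vanish unrecorded.

| Roots | Flies |
|---|---|
| Thick clumps | Swollen, disrupted mitochondria bearing the mark |
| Rinse removes them | Spins probably divert them |
| Root length stays constant | ATP5A, depleted in those organelles, can look well recovered |

The fractions miss most of the mutant's accumulation, so a feeble rescue could look complete with either denominator.

Change the sample to whole-animal detergent lysate. Disrupt 5–20 flies directly in 180 µL of cold RIPA containing protease and phosphatase inhibitors, and clear only once membranes have dissolved. Run 30 µg per lane, including unrescued mutants, and rank the transgenes by signal relative to a total-protein stain.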